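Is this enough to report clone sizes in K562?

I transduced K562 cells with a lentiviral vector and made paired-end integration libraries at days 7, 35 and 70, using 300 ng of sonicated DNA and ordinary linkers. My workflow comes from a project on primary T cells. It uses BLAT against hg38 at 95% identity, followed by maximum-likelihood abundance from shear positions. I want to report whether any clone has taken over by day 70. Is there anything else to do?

The detail that stands out is a 95% identity rule applied to an immortalized line. Wherever your K562 differs enough from hg38 beside an integration, that site's reads will fail together. A clone filling most of the flask could be reported as nearly absent. The evidence comes from one line, and reference divergence is the suspected cause, so check it yourself.

Rerun with BWA-MEM and no identity cutoff. Select on high mapping quality, three perfectly matched genomic bases at the junction and a minimum alignment of 60 bases. Keep ambiguous hits apart, merge within about seven bases, and inspect any site that suddenly becomes large.

Next, calculate site reads divided by total reads alongside your existing estimate. Big clones use up the possible shear positions, so even corrected counts run low. Reads can come much closer, although PCR may bias them. Next time, put unique molecular identifiers in the linkers and count those.

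Before reporting, verify that subclones with k independently measured copies give k sites at roughly 1/k, and that a single-copy clone mixed into polyclonal DNA at 75% comes back near that value.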